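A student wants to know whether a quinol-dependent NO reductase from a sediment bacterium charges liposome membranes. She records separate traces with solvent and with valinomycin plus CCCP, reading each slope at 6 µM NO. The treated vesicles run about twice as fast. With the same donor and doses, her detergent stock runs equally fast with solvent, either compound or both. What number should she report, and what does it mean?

Hastily adjusting her result upwards for valinomycin inhibition would overstate the coupling. To see why, let V be the gradient-free rate at a given NO concentration. An opposing gradient leaves a fraction g of that rate, so coupled vesicles run at gV. Ionophores remove the gradient and multiply intrinsic activity by a factor f, so treated vesicles run at fV. It follows that:

Observed ratio = fV / gV = f / g.

The true respiratory control ratio is 1/g. Trouble arises when valinomycin inhibits the enzyme, making f less than 1, or when slopes come from unequal or inhibitory NO concentrations.

Here the detergent stock, which cannot sustain a gradient, is unaffected by the additions, so f is about 1. Both slopes also come from the same low NO concentration. The ordinary calculation therefore stands, with no need to repeat the runs without valinomycin.

She should divide the treated rate by the solvent rate and report about 2. With the usual controls for donor-generated gradients, that supports electrogenic turnover, although it does not demonstrate proton pumping.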